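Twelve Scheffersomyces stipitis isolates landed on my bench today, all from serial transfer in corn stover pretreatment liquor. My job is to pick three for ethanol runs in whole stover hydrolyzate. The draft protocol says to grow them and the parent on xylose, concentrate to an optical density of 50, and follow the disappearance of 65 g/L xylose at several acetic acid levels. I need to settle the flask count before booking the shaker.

I'll double the flasks and grow every strain on glucose as well. Whole hydrolyzate forces a glucose-to-xylose switch under acid stress, and the draft skips it, so an isolate that evolved faster switching could look mediocre.

I'll harvest while sugar remains, wash, and measure xylose consumed per biomass per hour from pitching, keeping the lag in. Each preculture gets its own ranking against the parent. Support for rankings flipping is narrow, so I'll see whether mine do. If so, the glucose-grown order picks my three.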